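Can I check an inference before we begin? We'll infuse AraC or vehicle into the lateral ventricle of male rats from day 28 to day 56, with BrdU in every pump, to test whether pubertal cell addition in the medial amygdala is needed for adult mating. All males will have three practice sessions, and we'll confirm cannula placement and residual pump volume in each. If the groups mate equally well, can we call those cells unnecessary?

A blocked or misplaced cannula is the usual fear with a negative result, and your checks on each animal cover that.

They show that drug left the pump, however, and your inference concerns a site some distance away. Whatever has to soak through living tissue may be taken up or washed out before getting far. A perfectly functioning delivery system can then treat only its immediate surroundings.

For your two drugs, those surroundings are the periventricular zones. In rats, ventricular infusion appears neither to label nor to reduce new cells in the medial amygdala, even across four weeks. The evidence is preliminary, and clearance is only the probable explanation. Still, equal mating is just what you might see if both groups kept all their new amygdala cells. Your histology wouldn't expose the problem by a group comparison, because the controls would have hardly any labeled cells either.

So no, that conclusion requires demonstrated local knockdown. Leave BrdU out of the pumps and inject every rat intraperitoneally each day from day 28 to day 56. Within the usual 50–200 mg/kg, pick the lowest dose that gives solid counts without stunting these growing animals. In a preliminary cohort, compare AraC with vehicle in the amygdala and in the anteroventral periventricular nucleus. Should only the second show a loss, consider local infusion and validate it the same way. Interpret unchanged mating only after showing that the amygdala lost new cells.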